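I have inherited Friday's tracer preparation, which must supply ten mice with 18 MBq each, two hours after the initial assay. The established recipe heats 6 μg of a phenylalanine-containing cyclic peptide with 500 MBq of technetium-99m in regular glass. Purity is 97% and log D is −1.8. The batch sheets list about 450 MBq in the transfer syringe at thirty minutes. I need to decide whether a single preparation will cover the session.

A rushed answer would count all 500 MBq and forget decay and transfer, so I should start with what actually leaves the vial. A few micrograms of peptide with hydrophobic residues can leave over four fifths of the label on untreated glass, even with a negative log D. If purity were all I knew, I would budget for that and try silanized glass with more peptide.

But I have the syringe reading. After thirty minutes, 500 MBq has decayed to about 472 MBq, and 450 MBq of that is drawn up. Recovery is therefore about 95%, so this peptide is not staying on this glass to any extent that matters.

I can do the ordinary calculation of starting activity × recovery × purity × decay. That is 500 × 0.95 × 0.97 × 0.79, or about 364 MBq at injection time. I need 180 MBq, which leaves ample room for dispensing losses. I will make one batch on Friday with the same vial and the same peptide mass.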